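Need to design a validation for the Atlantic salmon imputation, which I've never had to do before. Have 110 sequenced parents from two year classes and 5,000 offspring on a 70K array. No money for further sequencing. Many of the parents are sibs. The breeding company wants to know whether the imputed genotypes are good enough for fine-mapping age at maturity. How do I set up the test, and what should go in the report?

Use cross-validation in the sequenced parents. Mask the test fish down to the 70K markers that pass QC in the offspring, impute with your production pipeline, and compare dosages with their hidden, confident sequence calls (say depth at least 10 and GQ at least 20). Remove test fish before phasing the reference, and use their real array genotypes if available.

Run five to ten folds twice, once at random and once holding out whole sib families. The family split is conservative, while the random split is closer to your offspring's situation. Both may understate accuracy for offspring with two sequenced parents. Imputing one year class from the other tests transfer to other stock.

Report squared correlation between dosage and sequence genotype by allele frequency and genomic window, plus the proportion of variants above 0.8. Pool rare variants into bins, and avoid relying on concordance, which flatters them. Include family structure, sequencing depth, variation between folds and how well the software's quality score tracks measured accuracy. Show duplicated regions separately, along with vgll3 on Ssa25 and six6 on Ssa09.

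Agree on criteria beforehand. I'd want 0.8 for discovery and 0.9 across fine-mapping regions. Tell the company that offspring accuracy was estimated indirectly, and that long haplotypes shared from only 110 parents limit resolution even with perfect imputation.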